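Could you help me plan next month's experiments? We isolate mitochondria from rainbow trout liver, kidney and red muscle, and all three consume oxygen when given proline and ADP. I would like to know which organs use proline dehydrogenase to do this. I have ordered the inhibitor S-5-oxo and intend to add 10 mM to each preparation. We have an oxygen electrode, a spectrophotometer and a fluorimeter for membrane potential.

Order tetrahydro-2-furoic acid (THFA) too, and make it your primary inhibitor. S-5-oxo can give different answers in organs that share the enzyme. In mice, 10 mM slows proline respiration in liver mitochondria yet leaves kidney respiration essentially untouched, while THFA inhibits both. Your plan could therefore miss proline dehydrogenase (ProDH) in an organ that uses it. This evidence comes from one laboratory and may not transfer to trout, so validate the inhibitors organ by organ.

1. Measure oxygen uptake with 5 mM proline and 2 mM ADP. Leave out glutamate and malate, which conceal proline's contribution, and succinate, which is synergistic with it.
2. Titrate THFA through 2, 5 and 10 mM. Keep proline fixed, since the two compete. If you also try S-5-oxo, use mouse liver mitochondria as its positive control.
3. Check the enzyme itself with no inhibitor and with equal doses of each compound. Incubate 0.25 mg mitochondria, 10 µg alamethicin, 1 µM cytochrome c and 10 mM proline in 50 mM phosphate, pH 7.4, for 30 minutes at 25 °C.
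4. Add half a volume of 10% trichloroacetic acid and a tenth volume of fresh 0.1 M 2-aminobenzaldehyde in 40% ethanol. Wait 30 minutes and read at 440 nm against a proline-free blank. Divide absorbance by (2.58 × path length in cm) to obtain product in mM.
5. In the fluorimeter, check that proline-driven polarization withstands rotenone and atpenin A5, collapses with myxothiazol and responds to THFA.
6. If ATP synthesis without complex I interests you, add ADP, rotenone and proline, then oligomycin. Hyperpolarization means the synthase was making ATP, and depolarization means it was reversed. THFA should remove proline's benefit, and extra glutamate should not reproduce it.

Credit ProDH wherever THFA and the supporting checks agree, even if S-5-oxo does nothing in that organ.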